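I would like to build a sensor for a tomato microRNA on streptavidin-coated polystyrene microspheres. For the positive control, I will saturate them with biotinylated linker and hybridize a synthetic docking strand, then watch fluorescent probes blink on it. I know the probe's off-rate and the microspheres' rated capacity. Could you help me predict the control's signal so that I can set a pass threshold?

Base the threshold on a pilot count. Dynabeads MyOne Streptavidin C1 prepared this way display roughly a thousandfold fewer accessible sites than rated. Your microspheres might differ, but a similar gap would make every control fail.

Image them alongside a noncomplementary sample, merge consecutive-frame detections into events, and subtract background. Simulate binding with your off-rate and the DNA origami on-rate, 10⁶ M⁻¹ s⁻¹, varying site number until each bead's events are matched. If that number approaches the rating, keep the rating. Otherwise, set your threshold from the measured sites and that same on-rate.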